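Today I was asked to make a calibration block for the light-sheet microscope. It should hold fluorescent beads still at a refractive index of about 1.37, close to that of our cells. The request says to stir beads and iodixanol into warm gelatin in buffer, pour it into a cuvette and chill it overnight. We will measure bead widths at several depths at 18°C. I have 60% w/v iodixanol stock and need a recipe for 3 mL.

Can the iodixanol go in before setting? That would be a problem with native collagen I, because iodixanol inhibits the fibril assembly that makes it gel on warming. This block is gelatin, which sets on cooling, and gelatin-containing mixtures still do so with 22% iodixanol. I can premix as requested.

The estimated index at 22% is 1.335 + 0.0016 × 22, or 1.370. I will combine 1.1 mL of stock with 1.9 mL of warm gelatin and beads, check the index on the refractometer, then pour and chill.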